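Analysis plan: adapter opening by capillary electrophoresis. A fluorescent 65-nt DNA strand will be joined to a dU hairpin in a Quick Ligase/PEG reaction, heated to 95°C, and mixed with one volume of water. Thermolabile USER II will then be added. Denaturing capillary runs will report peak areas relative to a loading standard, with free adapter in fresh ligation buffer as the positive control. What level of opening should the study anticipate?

Direct digestion is expected to open only about a tenth of ligated product, although the positive control will be cut almost completely. That control will therefore not determine acceptance.

The endpoint will be 1 − (treated/untreated normalized area of the intact ligated peak), using a matched no-enzyme sample for each condition. We will add an arm that is column-purified and then digested in 1× CutSmart for 15 minutes at 37°C. This combination should give about 85% cleavage and will be adopted unless direct addition also cuts the ligated product well.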